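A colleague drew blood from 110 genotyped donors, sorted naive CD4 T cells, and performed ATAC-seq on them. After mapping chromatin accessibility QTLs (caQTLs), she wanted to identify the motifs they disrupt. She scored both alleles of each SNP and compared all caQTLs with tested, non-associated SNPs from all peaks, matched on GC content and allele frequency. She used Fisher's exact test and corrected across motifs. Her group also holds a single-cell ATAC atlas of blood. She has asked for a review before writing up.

The libraries came from sorted naive CD4 T cells, so the peaks and caQTLs all describe essentially one cell type. That makes her pooled comparison appropriate.

Pooling causes trouble when accessibility is measured in a mixture, such as unsorted blood cells. A factor confined to one lineage then acts on a small share of peaks, and caQTLs from other lineages, along with nonfunctional motif matches, dilute its enrichment. The remedy there is to take each cell type's regions from a single-cell atlas and compare caQTLs with controls inside each set. Her sort removed those other lineages before measurement. Dividing her SNPs among the blood atlas's region sets would mostly shrink the counts and add tests.

She can write up the analysis as it stands. She should group redundant motifs and show the counts behind each enrichment. To report direction, she can sum each motif's score differences across caQTLs, taking the more accessible allele minus the less accessible one. Positive totals suggest opening. Naming the protein responsible will require binding or perturbation data.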